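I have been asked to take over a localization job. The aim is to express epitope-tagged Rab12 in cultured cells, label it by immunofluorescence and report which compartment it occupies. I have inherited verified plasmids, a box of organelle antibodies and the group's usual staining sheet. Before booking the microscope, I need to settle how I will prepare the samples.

I must drain the cytosol before any fixative goes on. Otherwise, surplus soluble Rab12 gets trapped and conceals the Golgi-bound protein, and switching the tag to the other end won't cure that.

I'll open the live cells with digitonin, at 40 µg/mL in HEPES-buffered potassium and magnesium acetate, for five minutes on ice. Then I'll rinse, give five minutes in fivefold buffer, rinse and fix.

Since other groups have had uneven success, I'll fix a sister coverslip directly and see whether extraction really lifts the background without damaging the Golgi.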